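When is a workaround unnecessary? Microbiologists seeking rare bacteria in milk first break the animal's cells and destroy the DNA released. With ethanol-preserved milk, they may skip this step, expecting damaged bacteria to lose their DNA too. Yet enough can remain, for unknown reasons, and skipping it leaves the bacteria buried under host sequences.

The wider point is that damaging a specimen and erasing its evidence are separate events. Confusing them leads careful people to choose a weaker method.

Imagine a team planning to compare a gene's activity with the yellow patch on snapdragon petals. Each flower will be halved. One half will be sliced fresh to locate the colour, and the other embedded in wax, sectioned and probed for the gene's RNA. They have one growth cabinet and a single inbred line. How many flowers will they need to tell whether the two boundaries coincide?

Splitting the flowers presumes that the processed half can no longer report its own colour. Like the bacterial DNA, the soluble pigment has been given up for lost because of a soak in solvent. The price is that differences between halves enter every comparison. More flowers would average out random asymmetry, but shrinkage in the embedded halves could still produce a consistent, false offset.

Milk cannot tell us how petals behave, but snapdragon's yellow and magenta patterns are known to be capable of surviving into wax sections. The colour that remains is lost during wax removal and the probing procedure. The evidence is qualitative, so the team should first compare a trial section with fresh tissue. If the pattern holds, they should photograph each section in wax, photograph it again once the RNA signal appears, and align the pictures by veins. The spread of offsets in a few such flowers should then set the sample size.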